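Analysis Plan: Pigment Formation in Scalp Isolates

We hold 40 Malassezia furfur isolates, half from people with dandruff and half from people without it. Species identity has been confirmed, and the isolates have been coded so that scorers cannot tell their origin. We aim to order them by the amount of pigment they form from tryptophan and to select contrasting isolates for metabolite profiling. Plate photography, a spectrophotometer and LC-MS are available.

Most investigators would begin by comparing colour on Tween 80 agar. We will not rank on that basis, because at up to 0.5 mg/ml tryptophan it can place capable producers near the bottom. Pigmentation varies with strain, carbon and inorganic sulfur, even when competing nitrogen is absent. Our main safeguard is therefore a suitable primary medium, backed by a second for pale isolates.

1. The primary medium will be peptone-free mDixon, containing 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre. Plates will contain 20 g/l agar. No peptone or ammonium will be added to any medium.

2. Each isolate will grow at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan and be photographed on days 4 and 8. We will correct for background using uninoculated plates, then score both colony and adjacent agar against the isolate's tryptophan-free control. Ranks will come from one common dose and day at which colour is unsaturated.

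3. Pale isolates will be retested for about ten days on minimal agar. Per litre, this contains 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Those that brown only here will be classed as medium-dependent.

4. Shortlisted isolates will be followed in broth for seven days. The pigment index will be the blank-corrected OD400 of cell-free supernatant divided by culture OD600.

5. LC-MS will compare cultures with and without tryptophan. A low designation will require comparable growth, pallor on both media and low levels of the target indoles.

Evidence for these media is sparse, and neither is proven better, so we will report disagreements between them. We will not treat the ranks as estimates of production on the scalp.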